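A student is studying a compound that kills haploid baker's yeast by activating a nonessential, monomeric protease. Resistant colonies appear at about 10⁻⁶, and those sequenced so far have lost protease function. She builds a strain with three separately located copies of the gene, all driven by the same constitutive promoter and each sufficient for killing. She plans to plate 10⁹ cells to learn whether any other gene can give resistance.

**1. When do extra copies fail to hide resistance in a known target?**

They can fail when a drug activates an oligomer. Defective subunits from one mutant copy can trap normal subunits in inactive complexes, so one mutation is enough, especially if the drug induces that copy far above the others.

**2. Does that concern apply here?**

It does not, because this protease works as a monomer. A defective molecule has no partners to trap, and the remaining copies go on making enzyme that kills the cell. Loss of function should be recessive, so she has no reason to run subunit-mixing experiments.

**3. What should she expect, and how should she proceed?**

The usual multiplication is appropriate. Independent loss of all three copies has a frequency of roughly (10⁻⁶)³ = 10⁻¹⁸, which is negligible among 10⁹ cells. She should plate as planned from independent cultures, with the parent as a control. She should then retest any survivors, confirm that their protease genes are intact, and sequence their genomes to find candidate genes.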